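A small head can make a dopamine transporter scan look healthier. Scans are stretched to a template and scored from a fixed number of the brightest voxels in the striatum. Small heads end up with oversized striata, so only the brightest core is sampled and binding reads high. In general, when a second trait feeds a score, equal scores can conceal a real deficit.

**Exercise.**

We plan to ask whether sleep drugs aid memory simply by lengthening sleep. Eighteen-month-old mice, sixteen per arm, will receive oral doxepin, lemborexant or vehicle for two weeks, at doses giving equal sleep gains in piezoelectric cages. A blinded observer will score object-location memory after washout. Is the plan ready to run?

**Solution.** Sleep here, like binding, is calculated from a signal that something else can raise. Piezo sleep corresponds to the binding score, waking stillness to small head size, and sedated mice to the patients who read high. Limited evidence shows particular overestimation under doxepin, probably because quiet wakefulness passes for sleep. Better memory under lemborexant could then be credited to a special action when those mice simply slept longer.

The plan is not ready, because equal piezo gains cannot exclude duration. Unlike the scan, the cage has no general correction formula. Record EEG/EMG with piezo in a subset under all three treatments, at the intended doses and dosing time. Compare total and NREM sleep between drugs, and adjust doses until the confidence interval excludes any difference that is substantial beside the gain.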